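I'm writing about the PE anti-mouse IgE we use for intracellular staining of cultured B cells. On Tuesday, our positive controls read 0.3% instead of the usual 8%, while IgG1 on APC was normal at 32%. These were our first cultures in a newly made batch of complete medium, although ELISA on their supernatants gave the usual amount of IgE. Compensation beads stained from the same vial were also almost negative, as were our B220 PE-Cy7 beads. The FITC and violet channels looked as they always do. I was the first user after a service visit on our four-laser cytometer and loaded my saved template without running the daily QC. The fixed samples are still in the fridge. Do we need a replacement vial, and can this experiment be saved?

You almost certainly don't need a new vial, and the experiment should be recoverable. PE and PE-Cy7 failing together on beads points to their shared laser, usually the 561 nm yellow-green, being off, misaligned or mistimed after the service. Your normal ELISA argues against a medium problem.

Keep the samples dark at 4°C and run the daily QC. If it fails, ask the facility or engineer to check that laser, its delay and its filters. If it passes, build a fresh experiment, since your template may carry outdated settings.

Once both sets of beads look bright again, redo compensation and rerun the samples, positive control first. If the repair will take more than a day, use another cytometer, because PE-Cy7 deteriorates in fixed samples and can add false PE signal.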